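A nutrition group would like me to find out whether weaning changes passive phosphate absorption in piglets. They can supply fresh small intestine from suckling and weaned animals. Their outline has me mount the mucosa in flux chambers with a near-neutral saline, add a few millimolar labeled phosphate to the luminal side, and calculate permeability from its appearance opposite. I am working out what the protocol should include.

The outline assumes that everything moving down the gradient is diffusing. In jejunum from adult male mice, at pH 6 with sodium and glucose, absorption at 2 mM is larger than reverse flux, with a carrier the leading suspect. Piglet gut near neutral pH could behave similarly, so I should check. Otherwise I might report a change in active uptake as a change in leak.

First, I will cut adjacent pieces from the same segment of each animal and equilibrate them for 30 minutes in warm, oxygenated buffer. I will clamp them to 0 mV, since a lumen-negative voltage could push an anion toward the serosa.

Next comes the step that matters most. One piece gets phosphate and tracer on the luminal side, and its neighbor gets the same amounts on the serosal side. Moving only the tracer would leave the two measurements under different conditions.

I will sample each receiver at 0, 60, 90 and 120 minutes, correct for the volume withdrawn, and convert counts to phosphate using the donor's specific activity. The steady slope divided by exposed area gives flux, J.

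Then I will compare directions within each group. If they agree, transport is mostly passive, although a small active part could escape notice, and permeability is J divided by donor concentration. If absorption is greater, I will repeat without sodium or with an inhibitor of the phosphate carrier NaPi-IIb. Should that remove the difference, I will calculate passive permeability from the blocked or reverse flux. Should it persist, I will give only total permeability.

A 70 mM gradient makes the directions similar in mouse jejunum, but in piglets I would run that both ways too, and it would not reveal the passive share in the live animal. I will ask for enough intestine to mount pairs from every piglet, with spares for blocking.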